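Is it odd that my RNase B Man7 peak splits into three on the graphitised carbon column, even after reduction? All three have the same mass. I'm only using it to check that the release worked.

No, that's just what you should see. Man7 from RNase B is a mixture of three well-known isomers, which differ in which arm carries the extra mannose. They have identical masses, and graphitised carbon is good at separating them because it is so sensitive to shape. Reduction removes the splitting caused by the alpha and beta anomers at the reducing end, but leaves these positional isomers distinct.

For your release check, look for the full series from Man5 to Man9, with Man5 the largest, Man6 next and the others considerably smaller. Add the three Man7 areas together if you're comparing proportions, and don't expect them to be equal. Man8 may also show minor isomer peaks. A single dominant Man5 peak is a handy sign that the reduction went to completion.

Seeing that series tells you the enzyme worked. If you also want to know that release was complete, run a couple of micrograms of treated and untreated protein on a gel, where the band should shift down by roughly 1 to 2 kDa.

Otherwise, go ahead with your samples. Keep this chromatogram as a reference, since the Man7 separation is a useful way to spot when the column starts losing resolution.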